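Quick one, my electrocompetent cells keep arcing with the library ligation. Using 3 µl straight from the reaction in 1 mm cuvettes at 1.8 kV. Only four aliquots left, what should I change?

Salt from the ligation buffer is almost certainly the cause, so desalt the DNA before using another aliquot. Three microliters of raw ligation is enough to arc a 1 mm cuvette, and 1.8 kV is the normal setting.

Heat inactivate the T4 ligase at 65 °C for 10 minutes, but skip this if you used a quick ligation buffer containing PEG. Clean the whole reaction on a small spin column, wash twice, spin dry and elute in 6 to 10 µl of water. Drop dialysis on a 0.025 µm membrane floating on water for 30 to 60 minutes also works, as does ethanol precipitation with glycogen and two 70% washes. Diluting fivefold and using 1 µl is fine for ordinary cloning, but sacrifices too much diversity for a library.

Use 1 to 2 µl of cleaned DNA per 25 µl of cells in a new, chilled cuvette. Tap out any bubbles and wipe the outside dry, since those are the next likeliest causes. To test the DNA without spending cells, pulse the same amount in 25 µl of cold 10% glycerol. At 25 µF and 200 ohms, you want a time constant of roughly 4.5 to 5 ms.

Then try just one aliquot. If it arcs even though the mock pulse was fine, the cells are probably salty, particularly if they are homemade. Wash the remaining ones once or twice in ice-cold 10% glycerol, accepting some loss, or use a 2 mm cuvette at 2.5 kV with about 50 µl. If that fails too, keep the cleaned ligation frozen and make or buy fresh cells.

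After a good pulse, add 1 ml of warm SOC immediately, recover for an hour and plate dilutions to count transformants. Hold the other three aliquots until you have that count, so you know whether they can give you the coverage you need, ideally at least ten times the library size.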